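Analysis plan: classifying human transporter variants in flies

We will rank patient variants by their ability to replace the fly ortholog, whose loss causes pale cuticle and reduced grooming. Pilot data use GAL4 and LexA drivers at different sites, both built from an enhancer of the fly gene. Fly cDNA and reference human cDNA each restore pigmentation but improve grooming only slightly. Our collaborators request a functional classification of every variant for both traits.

Grooming classifications will wait until the driver is validated. The enhancer fragment could itself suppress grooming, making functional and defective variants look alike despite good pigment rescue. Both pilot drivers contain it, so their agreement does not establish inadequate cell coverage.

The deciding comparison will be each driver alone, in flies with an intact ortholog and at the pilot copy number, against background-matched noncarriers. Each trait will be analyzed separately. A grooming deficit with both drivers will implicate the fragment, subject to a control with another enhancer in the same vector and site. Pilot rescues will be reported against driver-only and wild-type baselines.

If interference appears, we will adopt an unrelated enhancer that is harmless alone and overlaps the candidate cells by endogenous reporter. Using the same effectors and excluding the original fragment, we will require full reference rescue and a knockdown that reduces grooming before ranking variants. Intersectional stocks retaining the fragment will be excluded from grooming analyses.

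Such interference has unknown prevalence. If the drivers prove harmless, we will examine coverage, timing, dose, isoform and background.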